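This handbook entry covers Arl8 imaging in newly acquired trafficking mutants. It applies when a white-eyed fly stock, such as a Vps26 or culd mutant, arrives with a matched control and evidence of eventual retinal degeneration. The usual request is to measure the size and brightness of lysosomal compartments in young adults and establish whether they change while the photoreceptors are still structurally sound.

1. Pilot several brightnesses, from room light to 2,100–2,500 lux, with 12-hour days and dark nights. That upper range reveals Arl8 changes in a mild crumbs mutant and spares its retina for ten days. Choosing only dim light could miss such a defect, although room light suffices for some other endolysosomal readouts.
2. Measure lux at the vials and supply dietary carotenoids, because defects linked to rhodopsin turnover can need both light and vitamin A.
3. Sample several ages, starting before day four, and stain with phalloidin. Strong alleles can suffer damage within four to ten days at 1,200–2,000 lux despite dark nights. Reduce duration or brightness if rhabdomeres deteriorate.
4. Read the controls first. Arl8 rows near the rhabdomere bases indicate adequate light. Missing rows with few clusters suggest too little, making a negative result uncertain. Frequent large clusters suggest too much, or a night-time leak.
5. Compare spot size and intensity with parallel controls only where mutants remain intact. Record settings for each stock, since the crumbs values come from a single allele and laboratory.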